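Sorting on the surface proteins CD11b and CD45 is meant to collect microglia, the immune cells of the brain. I read that when they develop without the actin regulator Arp2/3, a subset loses much of its CD11b, for unproven reasons. The standard selection can then throw away the most altered cells, so an independent marker is needed.

What I take from this is that an identifying label can be among the things an experiment changes.

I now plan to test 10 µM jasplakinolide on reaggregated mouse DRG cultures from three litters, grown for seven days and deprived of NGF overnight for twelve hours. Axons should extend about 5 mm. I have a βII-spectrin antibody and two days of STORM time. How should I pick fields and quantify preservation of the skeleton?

My obvious guide to the axons is also my outcome, so any place that lost it would never get a score. Spectrin would be my CD11b, and bare stretches my discarded microglia. I could claim complete preservation from a selected remainder.

That only tells me where to look. The particular fact is that this dose maintains periodicity in most regions but strips spectrin from some, mechanism unknown, while deprivation disorders it without lowering coverage. Because my losses are patches within axons, I need to measure lengths instead of counting cells.

I will run drug and vehicle with and without NGF, and pick unbundled axons by βIII-tubulin alone. I will stay beyond 3 mm and stop 40 µm before the tips, as sparse evidence suggests weak proximal periodicity even in controls. Alongside STORM amplitude, I will report the spectrin-positive share of tubulin centerline in widefield images, using one background-based threshold throughout.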